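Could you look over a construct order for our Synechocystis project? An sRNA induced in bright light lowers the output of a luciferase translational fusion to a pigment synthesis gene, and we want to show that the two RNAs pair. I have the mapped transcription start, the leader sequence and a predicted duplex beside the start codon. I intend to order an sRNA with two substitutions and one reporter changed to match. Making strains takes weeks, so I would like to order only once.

Hold the order until you have looked for other places that this sRNA segment could bind. If it uses two sites, mutating it disrupts both, and repairing just the predicted one may rescue nothing.

Search the whole leader and first codons against the 10–15 nucleotides surrounding your substitutions. Allow wobble pairs, repeat with the known hit masked, and check by eye, retaining weak matches. Sketch every plausible duplex and compensate the opposing bases, sparing the Shine-Dalgarno core, start codon and local structure.

For two sites, order reporters changed at each alone and at both. Measure these and the original with empty vector and each sRNA, dividing every reporter's vector luminescence by its luminescence with sRNA.

A specificity switch confined to the combined reporter means both sites contribute. Single-site reporters that respond to both sRNAs suggest redundancy, so lingering wild-type repression does not exclude a site. Verify the switch by gel shifts with both sRNAs on the combined mutant RNA. Nobody knows how often joint repair is needed, but two extra reporters could save you another round of strains.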